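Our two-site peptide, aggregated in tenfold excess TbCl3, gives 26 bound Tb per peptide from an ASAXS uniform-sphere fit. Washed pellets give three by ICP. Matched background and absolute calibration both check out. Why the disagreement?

I suspect the fit most, because a uniform sphere counts every Tb in the aggregate as bound. If most of the peptide aggregated, 26 Tb each is more than you added, while three is reasonable for two sites plus some weak binding.

1. Aggregates in excess TbCl3 may accumulate salt that a matched background doesn't remove. Model three intermixed parts: peptide with x bound Tb, peptide-free TbCl3 with its own density and volume fraction, and water. Fix the peptide's specific volume near 0.73 mL/g and report only x as bound. The salt phase is an assumption, and scattering can't uniquely divide Tb between phases. Density and scale also trade against x, so fix x at values from two to 26 and refit within plausible bounds. Equally good fits mean the data don't determine it.

2. Washing may have lowered the ICP value. ASAXS also counts loosely associated Tb, although that can't explain exceeding your total. Measure Tb and peptide in an unwashed pellet and its supernatant, correcting for trapped liquid. This gives an upper limit that includes accumulated salt, and also tells you how much peptide aggregated.

3. Near-edge errors may inflate the resonant signal despite good absolute calibration. Check the energy against your measured Tb L3 edge (about 7.514 keV), allow a flat fluorescence background, and refit using only energies at least 20 eV below it. A large shift implicates these corrections.

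Do the refits first, since they cost no sample. If the count remains unstable, report the washed pellet ratio and use ASAXS for size and Tb distribution.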